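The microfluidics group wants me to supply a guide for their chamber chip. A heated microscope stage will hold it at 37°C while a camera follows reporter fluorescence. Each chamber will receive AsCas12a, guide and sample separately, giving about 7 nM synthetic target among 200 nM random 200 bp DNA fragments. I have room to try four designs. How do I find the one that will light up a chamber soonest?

I should shortlist four guides with purine-rich, low-GC seeds (the first eight spacer bases) and race them in chambers containing the random fragments. Timing them on target alone could mislead me, because random DNA slows some AsCas12a guides severalfold more than others. Purine-rich seeds generally suffer least, but even one of those can be slowed threefold, so sequence alone won't settle it. I'll image triplicate chambers, subtract no-target controls and note when each trace passes half its maximum. The group gets whichever guide reaches that point first with the fragments present.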